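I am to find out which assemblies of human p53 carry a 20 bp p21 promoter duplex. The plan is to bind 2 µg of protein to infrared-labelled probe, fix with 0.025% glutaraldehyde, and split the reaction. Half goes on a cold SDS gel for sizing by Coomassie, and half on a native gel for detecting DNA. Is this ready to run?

Why two gels? The split supposes that one treatment wipes out the signal, and nobody has looked. Yet something held within a specimen often outlasts harsh processing. Pharmacologists might expect formalin to wash drugs out of a pigmented rat eye, but brief fixation can leave most in place, for unknown reasons.

Our supposed washout is SDS stripping off the probe, since glutaraldehyde reacts poorly with duplex DNA. Accepting that, I would be guessing which native band matches which size, while the answer sat unscanned in the other gel.

In fact, a short duplex travels with mildly fixed p53 through cold SDS-PAGE, though nobody knows what holds it. So I'll amend the plan. I'll fix for 20 minutes, leave the samples unheated, and run a 4–12% MOPS gel at 4°C, including protein alone and a binding-defective mutant. Before staining, I'll scan for dye, expecting it at the tetramer, near 260 kDa, and above. The overlay will give me size and DNA content together.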